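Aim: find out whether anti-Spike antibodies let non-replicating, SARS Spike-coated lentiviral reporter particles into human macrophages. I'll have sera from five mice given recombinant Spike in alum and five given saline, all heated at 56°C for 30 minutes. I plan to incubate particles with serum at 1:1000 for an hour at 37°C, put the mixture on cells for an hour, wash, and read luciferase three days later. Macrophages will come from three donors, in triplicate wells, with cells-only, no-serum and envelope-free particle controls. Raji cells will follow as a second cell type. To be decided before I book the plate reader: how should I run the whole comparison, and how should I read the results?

Macrophages restrict lentiviral reverse transcription through SAMHD1, so their luciferase signal may be low. That restriction applies equally with immune and control serum, so it limits sensitivity without creating false enhancement. The comparison can go ahead.

Run all ten sera separately on each donor's cells, using one particle stock and equal cell numbers, with all controls on each white plate. That makes 39 wells per donor. Average the triplicates and compare log luminescence between the two groups of five mice, accounting for donor. Wells are not independent replicates. Repeat the layout with Raji cells, which carry Fc gamma receptor II and lack ACE2.

Cells-only and envelope-free wells define background. Immune-serum signal consistently above both saline-serum and no-serum values indicates antibody-enhanced entry, with complement already inactivated by heating. Fc receptor blockade would confirm the route. Equal signals above background mean no enhancement at 1:1000, and lower signals suggest neutralisation. If Raji cells respond but all macrophage wells stay at background, the macrophage result is inconclusive. A positive result demonstrates entry and reporter expression, without establishing productive infection.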